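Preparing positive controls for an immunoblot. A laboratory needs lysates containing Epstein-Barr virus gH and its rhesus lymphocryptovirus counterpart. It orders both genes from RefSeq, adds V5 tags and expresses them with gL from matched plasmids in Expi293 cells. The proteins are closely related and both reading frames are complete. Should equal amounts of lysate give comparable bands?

Expect the rhesus band to be far fainter. Its reference contains a probable assembly error near residue 614 that preserves the frame but removes a cysteine and severely impairs expression. Synthesis copies this defect, and neither high identity nor matched plasmids excludes it. Compare each reference, residue by residue, with an independently sequenced genome and several homologues, then rebuild rhesus gH from the resequenced version. Measure the improvement, whose size is not established, by blotting dilutions of both versions beside EBV gH at equal total protein. Correction does not guarantee equal bands.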